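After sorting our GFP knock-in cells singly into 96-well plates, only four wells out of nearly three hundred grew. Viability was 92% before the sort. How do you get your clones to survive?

Conditioned medium and a gentler sort usually help most. Cells often struggle alone, and viability beforehand says little about sorting damage.

- Prefill wells with 150 to 200 µl of half fresh, half filtered conditioned medium from a healthy subconfluent culture, with 15 to 20% serum if your line grows in serum. For human pluripotent cells, use their usual matrix and CloneR or 10 µM Y-27632.
- Use a 100 µm nozzle at about 20 psi, a low flow rate and a viability dye. Let cells recover for about a week after editing, and return plates to the incubator promptly.
- Check alignment by sorting onto the plate lid, since drops may be missing the medium.
- Fill the outer wells with PBS, leave plates alone for a week and allow two to three weeks before scoring.

To find the cause, sort parental and knock-in cells at 1, 10 and 100 per well, beside a limiting dilution plate. Better growth by dilution implicates the sorter, while growth only at higher numbers suggests isolation. If only the knock-ins fail, suspect the editing or the tag.

As a fallback, bulk sort GFP-positive cells, freeze some, then seed a few hundred per 10 cm dish and pick colonies. Do genotype your four survivors, as one may be all you need.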